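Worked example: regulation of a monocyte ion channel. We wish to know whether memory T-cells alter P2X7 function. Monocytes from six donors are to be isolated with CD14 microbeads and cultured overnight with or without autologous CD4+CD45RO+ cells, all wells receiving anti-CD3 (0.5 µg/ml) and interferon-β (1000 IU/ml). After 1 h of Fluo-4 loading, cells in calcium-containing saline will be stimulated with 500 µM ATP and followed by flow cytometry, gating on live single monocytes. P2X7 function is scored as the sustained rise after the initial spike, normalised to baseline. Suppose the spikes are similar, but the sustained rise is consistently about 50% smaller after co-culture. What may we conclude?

When ATP reaches a monocyte, P2Y receptors release stored calcium within seconds, and P2X4 adds a brief influx. These responses fade, while P2X7, which barely desensitises, keeps admitting calcium. At 500 µM, ATP activates it submaximally but usefully.

Could the smaller plateau instead reflect weaker P2Y signalling and the store-operated entry that follows? That component would have to supply at least half the plateau and virtually disappear while leaving the spike intact. The similar spikes make this unlikely. They also argue against poor dye loading or desensitisation by ATP released during handling.

Overnight contact with activated T-cells could also injure monocytes or leave T-cells attached. However, you gate on live singlets, and those cells still mount a normal spike, so general damage is an unlikely explanation for a halving. Both groups have experienced the same beads, anti-CD3 and interferon-β.

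You may reasonably conclude that, under these conditions, activated memory T-cells reduce the sustained ATP response by about half, most likely through reduced P2X7 function. A selective antagonist such as A-438079 should confirm the attribution by removing most of the plateau and the difference between groups. The result does not distinguish fewer receptors from altered gating, or cell contact from soluble mediators.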